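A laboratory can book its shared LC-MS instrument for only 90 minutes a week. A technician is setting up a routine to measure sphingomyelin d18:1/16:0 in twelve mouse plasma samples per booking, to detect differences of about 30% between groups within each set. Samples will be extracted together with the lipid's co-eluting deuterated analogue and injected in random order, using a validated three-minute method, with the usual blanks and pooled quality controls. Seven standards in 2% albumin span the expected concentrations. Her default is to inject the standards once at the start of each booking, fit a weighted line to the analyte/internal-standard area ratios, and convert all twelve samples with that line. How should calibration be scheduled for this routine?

The schedule must fit within 90 minutes and preserve a 30% difference between groups measured in the same booking. Seven standards and twelve samples take 19 × 3 = 57 minutes, leaving 33 for equilibration, blanks and pooled quality controls. A closing set of standards would consume 21 of those minutes, so it would need to remove a real source of error.

The main way a single opening curve could create or conceal a difference is through drift during the run. However, the co-eluting deuterated analogue experiences essentially the same changes in sensitivity and ion suppression as the analyte, so these largely cancel in the ratio. Random injection order keeps any residual drift from systematically favouring one group, and the pooled controls would reveal a change approaching the size of interest.

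The standards are in albumin rather than plasma, which could alter recovery or response. The internal standard compensates for this too, and any remaining proportional bias would apply to both groups and cancel in their ratio. Repeating the same standards would not correct such a bias anyway. Because the standards span the expected concentrations, extrapolation should be unnecessary, and weighting keeps the highest standards from dominating the fit.

Response may also change from week to week, but each booking has its own curve, and comparisons are made within a set extracted together. Weekly shifts therefore cannot masquerade as group differences. Whether twelve samples reliably resolve 30% will also depend on variation between mice, which further calibration cannot reduce.

A second curve would thus cost scarce time without materially improving the comparison. The technician should keep her default, injecting the seven standards once at the start of each booking and converting all twelve samples with that weighted line.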